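A hasty reader would take brisk firing in a freshly patched culture for the neurons' natural activity. In fact, approaching and sealing the recording pipette sets off a calcium wave that leaves some neighbouring neurons more excitable for minutes.

Similarly, a fluorescent sensor for the signalling protein TC10 reads nearly fully active in attached cells, but falls to baseline once trypsin lifts them. Whether lost adhesion or another effect of trypsin is responsible is unknown. In both cases, preparing to measure changes the thing measured.

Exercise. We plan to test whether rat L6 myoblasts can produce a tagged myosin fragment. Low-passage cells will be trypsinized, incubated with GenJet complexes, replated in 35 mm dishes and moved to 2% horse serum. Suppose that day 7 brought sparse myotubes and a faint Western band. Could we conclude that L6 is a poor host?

Solution. The cells are disturbed just before their ability is judged, and a reaction to handling can pass for an inherent property. Detachment and polymer stand where the pipette stood, while fusion, like the TC10 signal, would read low. We might discard a useful line.

That conclusion is therefore premature. In mouse C2C12 cells, suspension transfection with GenJet impairs fusion and expression, probably through stress, and transfecting an attached monolayer works much better. For L6 this is only a suspicion, so compare the two methods.

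For the attached arm, use cells at roughly 95% confluence, barely covered with 200 µL serum-free DMEM. Add 2 µg DNA and 8 µL GenJet, premixed for 15 minutes in another 200 µL. Incubate for 20 minutes at 37°C, add 2 mL growth medium, and differentiate 3.5 hours later. Include an untransfected monolayer. If suspension handling is at fault, both monolayers should fuse better, and the transfected one should give a stronger band.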